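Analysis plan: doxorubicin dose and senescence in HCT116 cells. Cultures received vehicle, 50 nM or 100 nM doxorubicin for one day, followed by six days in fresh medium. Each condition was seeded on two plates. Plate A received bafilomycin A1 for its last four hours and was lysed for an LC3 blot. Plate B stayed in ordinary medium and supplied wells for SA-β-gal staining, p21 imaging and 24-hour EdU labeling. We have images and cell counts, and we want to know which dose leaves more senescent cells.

Bafilomycin went only onto the plate that was lysed, so none of the stained cells encountered it. Had they been exposed, SA-β-gal would be unsafe as a requirement for senescence. A day of this lysosomal inhibitor can nearly erase staining even a week after removal, while cells remain enlarged and otherwise look senescent. Such cultures need scoring by DNA content, size and arrest markers. Plate B has no such history, and we will use the standard analysis.

1. Code the images so that the scorer does not know the dose.
2. Apply one threshold for blue staining to every condition, using vehicle wells as the background reference.
3. Divide positive cells by all cells scored, and multiply by the cell count to estimate positive cells per well.
4. Check that increased staining accompanies enlargement, higher p21 and reduced EdU incorporation.
5. Compare doses on both fraction and number, treating independent experiments as the replicates.

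If the markers agree, we will read a difference in staining as a difference in senescence.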